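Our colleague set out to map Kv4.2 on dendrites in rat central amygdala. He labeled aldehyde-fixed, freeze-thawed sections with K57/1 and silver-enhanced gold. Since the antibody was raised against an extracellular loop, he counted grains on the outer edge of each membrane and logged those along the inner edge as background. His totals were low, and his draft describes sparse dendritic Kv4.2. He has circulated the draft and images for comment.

The conclusion is premature, because the discarded grains are probably the signal. K57/1 labels the cytoplasmic side in aldehyde-fixed rodent amygdala, so its immunogen gives the wrong counting rule. Nor should a consistent inner lining be dismissed as scatter from large grains or oblique cuts, which would not account for this antibody also labeling the protoplasmic face of replicas.

He should first rescore the existing images, recording grains on both sides of cleanly cross-sectioned membranes. Next he should label neighboring sections with an antibody against the intracellular C-terminus and check whether K57/1 peroxidase product lies inside dendrites. Wild-type and Kv4.2 knockout mouse tissue, processed exactly like his rat sections, would provide a supporting specificity test. If the inner label matches the second antibody and disappears in the knockout, he should count it as membrane-associated Kv4.2 and recalculate his densities.

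Those controls are worthwhile because support for the reversal is limited and qualitative, and its cause is unknown. The revised draft should state the observed side without claiming a new channel topology.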